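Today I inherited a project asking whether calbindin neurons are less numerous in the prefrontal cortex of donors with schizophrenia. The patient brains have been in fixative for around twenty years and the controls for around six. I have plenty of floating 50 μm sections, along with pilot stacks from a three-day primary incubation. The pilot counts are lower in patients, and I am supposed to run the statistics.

I cannot interpret that difference yet, because diagnosis tracks fixation time. One incubation may label long-fixed tissue only near its faces, and neurons missed in the interior would look like neurons lost to disease.

First I need even labeling, which fresh primary can often deliver without retrieval or clearing. I will give adjacent sections 18–24 hours of ultraviolet light in buffered saline to dim autofluorescence, then permeabilize and block. They will receive one, two or three 72-hour incubations, shaking at 4 °C, with antibody newly diluted to 1:250 each time. The oldest brain and no-primary controls must be included. Two rounds may suffice here, whereas at 100 μm I would start with three and apply secondary twice.

The backing for this is largely qualitative, so my own depth profiles will decide. If background-subtracted signal drops in the center and recovers, penetration is probably incomplete. I will restain both groups with the shortest schedule that labels normal-looking cells throughout, then recount. I will still report fixation time as a confounder.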